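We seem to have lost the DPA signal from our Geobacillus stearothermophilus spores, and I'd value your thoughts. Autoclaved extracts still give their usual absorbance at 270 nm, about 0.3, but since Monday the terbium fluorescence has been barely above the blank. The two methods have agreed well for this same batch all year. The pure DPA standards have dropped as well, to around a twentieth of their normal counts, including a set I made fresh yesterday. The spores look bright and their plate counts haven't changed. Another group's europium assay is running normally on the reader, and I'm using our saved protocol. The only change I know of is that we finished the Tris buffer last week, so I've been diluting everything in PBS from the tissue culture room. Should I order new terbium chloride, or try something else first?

Hold off ordering, because the PBS is almost certainly the cause. Phosphate binds and precipitates terbium, leaving little for DPA, which explains why your standards fell too while A270 didn't.

Remake the terbium working solution, standards and sample dilutions in 50 mM Tris at about pH 7.5, or your usual recipe. HEPES at pH 7 or sodium acetate at pH 5.6 also works with a new standard curve. Discard any terbium solution that has met PBS, and rinse spores stored in it with water before extracting again.

To confirm, read one DPA standard in both buffers side by side. If the signal stays low without phosphate, make fresh terbium stock from the solid and check the settings (about 275 nm excitation, 545 nm emission) before buying more.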